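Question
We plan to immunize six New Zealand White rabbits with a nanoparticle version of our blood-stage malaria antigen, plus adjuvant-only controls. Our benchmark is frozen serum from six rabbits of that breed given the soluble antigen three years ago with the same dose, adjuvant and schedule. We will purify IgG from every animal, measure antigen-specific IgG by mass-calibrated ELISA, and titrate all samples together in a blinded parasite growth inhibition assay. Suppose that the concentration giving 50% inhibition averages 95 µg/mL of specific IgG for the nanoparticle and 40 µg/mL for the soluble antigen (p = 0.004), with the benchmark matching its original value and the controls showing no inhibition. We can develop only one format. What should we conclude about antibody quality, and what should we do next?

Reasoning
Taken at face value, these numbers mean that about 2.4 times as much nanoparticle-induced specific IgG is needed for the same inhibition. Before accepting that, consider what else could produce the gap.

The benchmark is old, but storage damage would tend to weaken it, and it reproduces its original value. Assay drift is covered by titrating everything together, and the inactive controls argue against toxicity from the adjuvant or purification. Those checks all concern the measurement, though. Would soluble antigen give 40 µg/mL again if it were injected today? Thawing the old serum cannot tell you, because it repeats the assay without repeating the immunization.

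Potency per microgram depends on which epitopes an animal targets and how tightly its antibodies bind. These rabbits are outbred, and groups obtained three years apart can differ in parentage, microbial exposure and housing, as well as in the vaccine lots they receive. Matching breed and regimen fixes none of those. Any such influence would move all six animals together, so it would look exactly like an effect of format. The p value does not help, since it uses only the scatter within each cohort. With one cohort per format, you have no estimate of how far cohorts differ, and no grounds for saying that 2.4-fold is too large.

I would conclude only that these two sets of sera differ, with the cause unknown, and I would drop neither format. Randomize one shipment of rabbits among nanoparticle, soluble antigen and adjuvant alone, and immunize and bleed them together. Base the choice on those concurrent groups, using the potency ratio with its confidence interval alongside the amount of antibody raised. Keep the frozen sera as a separate check on the assay.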